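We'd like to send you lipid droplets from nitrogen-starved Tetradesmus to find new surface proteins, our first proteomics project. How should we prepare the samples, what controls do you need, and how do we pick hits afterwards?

Please send four independent cultures' worth of purified droplets, each with matching total lysate and membrane pellet. Those controls matter because contaminants are detected too, and enrichment helps distinguish them. Try one pilot prep first.

Start with about a litre, starved for three to five days. The wall is tough, so use bead beating or a French press in cold buffered sucrose with protease inhibitors and no detergent, checking breakage by microscopy. Clear debris at 1,000 g, overlay with sucrose-free buffer and spin at 100,000 g for an hour, keeping the pellet. Refloat the droplets twice, including one wash with 150 mM salt. They should stain with BODIPY, carry little chlorophyll and give a gel pattern distinct from lysate.

Precipitate all fractions with cold acetone, which also removes the oil, and send 10 to 20 µg of protein each on dry ice. Wear gloves to limit keratin, and tell us the strain, since we need a matching protein database.

For hits, require at least two unique peptides and detection in every prep. Set aside obvious contaminants and rank by abundance in the droplet fraction, preferring enriched proteins among those of similar abundance. Keep a few abundant, unenriched ones too, since real coat proteins can show no enrichment, possibly because harsh breakage sheds them into the controls. Check that the major lipid droplet protein is abundant, but don't use its ratio to set a cutoff or reject a prep. Keep unannotated proteins and those absent from controls. Confirm your best five to ten by fluorescent tagging or immunolabelling, since floating with droplets doesn't prove a surface location.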